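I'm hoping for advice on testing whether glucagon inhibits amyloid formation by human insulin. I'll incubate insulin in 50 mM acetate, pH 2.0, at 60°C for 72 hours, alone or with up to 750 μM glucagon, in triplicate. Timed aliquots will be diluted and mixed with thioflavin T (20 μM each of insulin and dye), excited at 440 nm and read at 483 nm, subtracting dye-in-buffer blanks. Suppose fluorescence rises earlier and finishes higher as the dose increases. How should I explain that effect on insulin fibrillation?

My first thought is that an earlier rise suggests faster nucleation and a higher plateau suggests more amyloid. But thioflavin T reports amyloid from any protein, so I have to ask whether insulin is the only source here.

Glucagon itself readily forms thioflavin-positive fibrils in acid, especially when concentrated and warm. At 750 μM it is about 2.6 mg/ml, well within the range where it fibrillates, and 72 hours at pH 2 and 60°C gives it ample opportunity. Its lag should shorten and its fibril mass should grow as its concentration rises, which would produce exactly the supposed pattern. Diluting to 20 μM insulin carries the glucagon along in proportion, and a dye-in-buffer blank removes none of its signal.

Could that contribution be large enough to matter? Unless insulin is in great excess, the top dose adds a comparable or larger mass of fibril-forming peptide. Insulin alone will probably convert almost completely under these conditions, so simple acceleration would leave little room for a higher plateau. Extra fibril material is the more natural explanation, although altered fibril structure could also change the fluorescence per unit mass. Glucagon might really seed or co-assemble with insulin, but its own signal could equally conceal inhibition.

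I would therefore not report that glucagon promotes insulin fibrillation. The likeliest reading is that glucagon is forming amyloid too, and its effect on insulin cannot be determined from these curves. I would run glucagon alone at every dose, with identical incubation and dilution, and compare each mixture with the sum of the separate curves. Because the two may not behave additively, I would also pellet timed aliquots and measure insulin in the supernatant and redissolved pellet by reversed-phase HPLC. Slower loss of soluble insulin would support inhibition, while faster loss would support promotion.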